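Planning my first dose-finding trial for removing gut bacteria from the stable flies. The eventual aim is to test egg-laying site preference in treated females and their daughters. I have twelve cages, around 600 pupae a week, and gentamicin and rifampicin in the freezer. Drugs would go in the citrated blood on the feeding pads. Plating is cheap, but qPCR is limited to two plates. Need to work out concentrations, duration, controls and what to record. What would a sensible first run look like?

I'd run six treatments with two cages each: plain blood, solvent control, gentamicin at 50 and 200 µg/ml, and rifampicin at 25 and 100 µg/ml. Treat these as starting guesses. Dissolve gentamicin in water and rifampicin in DMSO, protect rifampicin from light, and match DMSO at 0.2% in everything except plain blood.

Put about 40 newly emerged flies of mixed sex in each cage. Give freshly dosed pads daily for five days, then clean blood until about day 14. Repeat with another week's pupae, since the cage is your replicate.

Plate individual guts from three surface-sterilised females per cage on days 6 and 12 to measure clearance and rebound. Rinse the guts and plate dilutions, because carried-over antibiotic can mimic a cure. Freeze half of each homogenate and save 16S qPCR for the best treatments, controls and extraction blanks, keeping one plate for the daughters.

Record daily deaths, feeding, first laying date, eggs per female, hatch and offspring emergence. Choose the lowest dose that keeps bacteria down through laying with near-normal reproduction. If neither drug manages it, try them together.

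Daughters will pick up bacteria from the larval medium, so check them separately before assuming they are depleted.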